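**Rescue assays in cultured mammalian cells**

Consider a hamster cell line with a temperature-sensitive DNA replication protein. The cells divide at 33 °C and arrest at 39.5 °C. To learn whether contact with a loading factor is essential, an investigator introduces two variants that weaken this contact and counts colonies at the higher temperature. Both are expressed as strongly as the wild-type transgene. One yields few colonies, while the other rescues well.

Neither count can yet be read as the variant's own activity, because arrested cells may still contain the endogenous protein. If it continues to bind the loading factor, it can crowd out a weakly binding variant while yielding to the wild-type control. Matching expression does nothing to remove this handicap. Conversely, if the protein forms multimers, endogenous subunits may combine with a defective variant to produce working complexes.

The remedy is to repeat the rescue in cells lacking the endogenous product. Introduce the same transgenes, then repress or delete the endogenous gene in a way that spares them. Demonstrate loss by immunoblotting, using a tag or size difference to distinguish the products. Count colonies at 39.5 °C relative to the wild-type transgene, ideally including a partly impaired variant that binds normally.

Selective recovery of a weak binder suggests competition, in which case restoring the temperature-sensitive protein should reverse it. Loss of previously good rescue reveals a masked defect. Support for these effects comes from microbes and is mixed, so the paired comparison is needed to establish whether either operates in a given cell line.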